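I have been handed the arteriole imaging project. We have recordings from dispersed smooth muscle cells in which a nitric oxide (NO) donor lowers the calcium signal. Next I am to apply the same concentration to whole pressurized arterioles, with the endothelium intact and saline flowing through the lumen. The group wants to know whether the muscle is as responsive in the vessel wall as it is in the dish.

Above all, I need to test that dose in vessels whose own NO production has been suppressed. Flow stimulates the endothelium to release NO, a supply the dispersed cells have lost. If it already saturates the response, fully responsive muscle could appear to ignore the donor.

I will incubate one group with the NO synthase inhibitor L-NAME and another with vehicle for equally long, extending the incubation until any recovery levels off. The donor bypasses the enzyme, so it can still act. For each vessel, I will subtract the calcium signal before application from the signal at fixed times afterward, then compare the groups directly.

A response that returns toward the dispersed-cell value would support occlusion, meaning that endogenous NO had already produced the effect. The inhibitor should also raise baseline calcium, as should an NO scavenger. If the response stays small, I will examine incomplete inhibition, drug access, opposing signals from other cells, and changes caused by dispersal.

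I am borrowing this reasoning from limited work on neurons, and perfusion may wash away enough NO to prevent saturation. The comparison will have to tell me.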